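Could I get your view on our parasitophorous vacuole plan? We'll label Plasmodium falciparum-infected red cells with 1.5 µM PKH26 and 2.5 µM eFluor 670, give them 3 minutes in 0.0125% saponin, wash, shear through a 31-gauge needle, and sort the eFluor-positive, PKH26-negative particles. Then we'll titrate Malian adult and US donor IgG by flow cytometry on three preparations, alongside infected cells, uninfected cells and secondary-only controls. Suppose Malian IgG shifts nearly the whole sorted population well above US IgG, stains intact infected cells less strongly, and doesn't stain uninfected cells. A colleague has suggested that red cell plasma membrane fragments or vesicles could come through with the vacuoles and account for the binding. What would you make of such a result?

Let's draw what our colleague's explanation requires. Infected red cell membrane carries parasite antigens such as PfEMP1, which Malian IgG can recognise, so the negative uninfected cells don't settle the matter alone. But we labelled that membrane with PKH26 before lysis and sorted against it. Free fragments, vesicles and vacuoles still wrapped in host membrane should therefore be largely excluded.

Could scraps too dim for the gate get through? Some probably could, so let's size them up. A minority of contaminating particles would give us a positive tail or a separate subpopulation, whereas nearly the whole population shifts. We would need scraps on almost every vacuole, small enough to escape PKH26 detection, yet binding more IgG than the entire surface of an intact infected cell. Lysis could expose extra antigens on such scraps, but that is still a demanding combination. Binding to the vacuoles themselves is much simpler, and the US IgG and secondary-only controls argue against general stickiness.

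We should also ask how intact the vacuolar membrane is. Saponin can permeabilise it, and shearing can tear it, allowing IgG to reach proteins inside the vacuole or on the parasite. Our brief, mild treatment limits that damage, but neither dye proves that the membrane is sealed. This matters if we want to assign the targets specifically to its outer face, although it doesn't undermine recognition of the particles.

We would read the result as good evidence that naturally acquired Malian IgG recognises parasite antigens on the isolated vacuoles, with red cell membrane contamination unlikely to account for the binding. The plan is sound for that conclusion. Glycophorin A staining would give our colleague an easy independent check, and showing that an antibody cannot reach a luminal protein would support the narrower claim that the targets face outward.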